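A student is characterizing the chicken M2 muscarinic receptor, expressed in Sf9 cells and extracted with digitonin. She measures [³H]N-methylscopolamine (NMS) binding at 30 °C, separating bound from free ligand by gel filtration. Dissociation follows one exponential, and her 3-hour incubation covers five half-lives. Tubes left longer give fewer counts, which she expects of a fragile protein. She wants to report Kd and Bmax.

**1. Do her dissociation data justify 3 hours?**

No. NMS binding to digitonin-solubilized M2 from Sf9 cells at 30 °C peaks near 20 minutes, falls markedly, and holds steady from 9 to 21 hours. Sites apparently shift slowly to lower affinity, even though dissociation looks single-exponential. Stopping at 3 hours inflates apparent affinity, capacity, or both.

**2. How can she tell whether the missing counts represent dead receptor?**

She should find where the decline ends. She needs specific binding below, near, and above Kd, sampled densely for an hour and then at 3, 6, 9, 15, and 21 hours. Continuing loss suggests inactivation, while a stable, nonzero plateau favors redistribution. A labile subpopulation could also leave a plateau, so she can test whether saturating NMS added late restores the lost binding.

**3. Which incubation should she adopt?**

She should plan on about 15 hours, provided that lies on the chicken receptor's own plateau at every concentration. Her time-course endpoints should also fall on a separate saturation curve measured at the matching time.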